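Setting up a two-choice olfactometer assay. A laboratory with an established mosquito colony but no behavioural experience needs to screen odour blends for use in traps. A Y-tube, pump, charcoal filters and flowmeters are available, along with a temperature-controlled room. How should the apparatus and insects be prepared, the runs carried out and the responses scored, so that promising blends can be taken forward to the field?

Get the assay working with clean air and a known attractant before screening anything. Clean air in both arms should give about 50:50, and a worn nylon sock should clearly beat a clean one for a human-biting species.

Run charcoal-filtered, humidified air through PTFE tubing at matched flows, starting around 20 cm/s in each arm, and vent it outside. Keep the room near 27°C and 70 to 80% humidity. If your traps will use carbon dioxide, add it equally to both arms.

Use mated females aged five to eight days, never blood fed, given only water for about 12 hours. Test during their natural biting period, under dim red light for night biters.

Acclimatise them for 15 minutes, then release singly for three minutes, testing blend against solvent. Score a choice when one crosses a line well into an arm. Aim for about 60 responders per blend over several days, trying three tenfold dilutions in random order. Swap sides every five insects using clean glassware, wear gloves, and wash, solvent-rinse and bake the glass between blends.

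Report both the proportion responding and the proportion choosing the blend, with binomial confidence intervals. Repeat the controls daily. Take the best two or three blends into a Latin square trap comparison against a standard lure, because short-range preference doesn't guarantee catches.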